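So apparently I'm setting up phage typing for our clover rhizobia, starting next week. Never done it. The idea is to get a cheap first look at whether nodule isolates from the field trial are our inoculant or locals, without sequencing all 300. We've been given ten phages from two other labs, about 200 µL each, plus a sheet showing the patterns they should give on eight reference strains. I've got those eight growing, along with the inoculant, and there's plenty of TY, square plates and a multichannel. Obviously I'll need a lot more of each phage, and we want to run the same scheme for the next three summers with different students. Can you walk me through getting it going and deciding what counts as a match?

First ask both labs for each phage's propagation strain, because changing host can change its typing pattern without any mutation, probably through DNA methylation. If one is unavailable, try two permissive hosts, compare the stocks at equal titre and keep whichever fits the sheet best, recording any differences. Reserve half of each original, and make enough plate lysate on those hosts for three summers. Filter, refrigerate working stocks and freeze glycerol masters of phages and bacteria at −80°C. Always regrow from masters on the same host.

Spot 5 µL of tenfold dilutions on soft TY overlays containing calcium, reading after two days at 28°C. Type with the highest dilution giving near-confluent lysis on the propagation host, once each batch reproduces the reference patterns.

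Purify isolates, include the inoculant and references every run, and photograph plates, scoring strong, weak or negative. Identical strong reactions mean probable inoculant, one difference means repeat, and two suggest a local. Sequence about twenty, covering matches and mismatches, since locals can share the inoculant's pattern.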